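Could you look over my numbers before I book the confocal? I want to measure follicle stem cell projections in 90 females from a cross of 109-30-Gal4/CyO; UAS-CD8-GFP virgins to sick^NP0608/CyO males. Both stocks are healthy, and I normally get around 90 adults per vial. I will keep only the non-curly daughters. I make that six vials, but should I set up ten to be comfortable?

Six vials follows from assuming that one third of adults will be non-curly, which treats the driver as harmless. However, 109-30-Gal4 is an insertion in *sickie* (*sick*) that does not complement the lethal sick^NP0608 allele. Ten vials will give you essentially nothing but curly flies too. Here is what I would do.

1. Postpone the booking. If you want to look for escapers, score one small cross, since no counts accompanied the reported lethality. Finding none among n adults caps their frequency at roughly 3/n, with 95% confidence.
2. Ask the projection question with 109-30-Gal4 driving *sick* RNAi and your membrane GFP. Include temperature-sensitive Gal80, rear at 18 °C, and shift adults to 29 °C.
3. Run a control RNAi with the same driver and temperature shift. The driver already compromises one copy of *sick*, and reducing *sick* shortens these projections.
4. Pilot the new cross to find the usable adult fraction f and the adults per vial A. Your 90 females will take about 180/(Af) vials. Then book the microscope.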